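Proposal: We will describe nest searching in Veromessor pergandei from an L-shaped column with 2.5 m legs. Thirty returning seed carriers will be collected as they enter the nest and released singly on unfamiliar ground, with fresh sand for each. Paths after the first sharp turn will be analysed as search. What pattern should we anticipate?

Review: Odour left by earlier ants is the usual concern, and fresh sand answers it.

I did pause over reading a turn as search after a bent route, since an animal with part of its journey outstanding may just be starting the next stretch. Foragers taken from the far end of such a column do this, probably guided by path integration, and their search gets scored too soon.

Yours, however, will have walked both legs home before capture. Their home vector will be about zero, with no leg left to begin. Without the pheromone, they are likely to backtrack first, opposite to their homeward direction, so the loops that follow the first sharp turn may be centred away from the release point. Analyse those paths as search, as proposed, and report their centre and spread.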